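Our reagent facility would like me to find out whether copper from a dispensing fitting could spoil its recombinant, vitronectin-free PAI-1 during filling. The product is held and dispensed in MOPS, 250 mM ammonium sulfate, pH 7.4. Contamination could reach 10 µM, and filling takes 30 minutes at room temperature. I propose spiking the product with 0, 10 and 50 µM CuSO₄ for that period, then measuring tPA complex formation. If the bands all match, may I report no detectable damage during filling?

Matching bands would mislead me if I were asking whether PAI-1 is inherently sensitive to copper. High ammonium sulfate suppresses inactivation, so a challenge meant to reveal that sensitivity, or to screen protective agents, needs the salt down at 100 mM.

But where would this protein meet the copper? It would meet it in the product, at 250 mM. The facility is asking about that very formulation, so any protection from the salt is a real part of the answer. Moving to a weaker buffer would test an exposure that never occurs on the filling line.

I can therefore keep the design. I will use product-strength protein, check that the spikes leave the pH at 7.4, and hold every tube for the same time at the filling temperature. Replicates will show how small a loss I could detect. After adding equimolar tPA, I will subtract background and compare each band with the unspiked sample held alongside it.

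If they agree within assay scatter, I will report no detectable damage from up to 50 µM copper in this formulation under these filling conditions.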